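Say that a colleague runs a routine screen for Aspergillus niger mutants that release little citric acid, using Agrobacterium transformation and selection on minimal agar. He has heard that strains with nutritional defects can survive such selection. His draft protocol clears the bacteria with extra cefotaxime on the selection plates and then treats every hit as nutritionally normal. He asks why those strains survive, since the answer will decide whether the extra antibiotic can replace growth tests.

The cause is unknown. Feeding by bacteria or untransformed hyphae is an unproven suggestion, and the effect itself is known from one Fusarium oxysporum strain. Extra cefotaxime therefore gives him no grounds for calling his Aspergillus hits nutritionally normal, and he should keep the growth tests. He should raise bacteria-free, single-spore cultures of the hits and parent on rich medium, then spot washed conidia well apart on rich and unsupplemented, antibiotic-free minimal agar. After 7 days at 25°C, he should advance the hits that match the parent on both.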